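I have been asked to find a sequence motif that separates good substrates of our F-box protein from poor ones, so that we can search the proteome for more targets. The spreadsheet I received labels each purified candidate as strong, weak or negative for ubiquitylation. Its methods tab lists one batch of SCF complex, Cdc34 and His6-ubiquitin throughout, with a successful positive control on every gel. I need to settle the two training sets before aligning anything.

These labels arise from how readily each protein accepted His6-ubiquitin. That tag can suppress one substrate and spare another, including the control, so my motif could end up describing tag tolerance. Evidence on how often this happens is thin, so I need a direct check. I will keep the ligase-dependent positives and request that weak and negative candidates be rerun beside a strong one, with equal concentrations of tagged and untagged ubiquitin and everything else fixed. I will then assign both training sets from initial ligase-dependent conversion rates with untagged ubiquitin.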